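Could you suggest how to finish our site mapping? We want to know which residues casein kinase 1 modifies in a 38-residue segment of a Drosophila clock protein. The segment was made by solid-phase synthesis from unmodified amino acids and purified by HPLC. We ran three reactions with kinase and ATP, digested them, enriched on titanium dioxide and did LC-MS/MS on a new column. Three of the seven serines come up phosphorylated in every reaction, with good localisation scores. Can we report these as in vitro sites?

A phosphosite identification arises whenever a phosphorylated peptide survives enrichment and gives a good spectrum, whatever put the phosphate there. That matters for substrates expressed in bacteria, which can bring phosphate or contaminating kinases with them and yield sporadic sites with no enzyme added. Laboratories differ on how much of this they see, so anyone using such material should check it with replicated substrate-plus-ATP controls and credit only sites that rise reproducibly above them.

Your segment was chemically synthesised from unmodified residues. It has never been in a cell, so it carries neither host phosphate nor host enzymes. You can read your results in the usual way.

1. Inspect the spectra for fragment ions that distinguish each assigned serine from its neighbours.
2. Confirm that the peptides you observe cover the other four serines, and describe any gaps as untested.
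3. Report the three serines as phosphorylated in vitro by your casein kinase 1 preparation, each in three of three reactions.

Ranking the sites would take occupancy measurements, and extending the claim to flies would take cellular evidence.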